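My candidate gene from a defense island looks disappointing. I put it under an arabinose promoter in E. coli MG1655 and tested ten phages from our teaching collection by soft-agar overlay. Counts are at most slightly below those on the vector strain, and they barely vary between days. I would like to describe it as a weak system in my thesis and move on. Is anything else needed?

A plaque counts once whether its infected cells released many progeny or just enough to keep it spreading. Substantial defense can therefore hide behind steady, nearly normal counts. Test all ten phages in liquid, where you can measure yield losses accumulating over successive cycles.

Give both strains the same arabinose, verify that the gene does not slow growth, and equalize densities in exponential phase. Add one phage per hundred to thousand cells, dosing sterile medium identically for the input. Harvest after about three hours of shaking. Adjust this by pilot so that each control gains at least a hundredfold without reaching its ceiling. Spin out the cells and titer on the same permissive, defense-free lawn.

Fold replication is harvest titer divided by input. Protection is log10 of the vector's fold replication divided by the candidate's. Give its mean and uncertainty across at least three biological replicates, beside your overlays.

Stronger protection may emerge, though the precedent is limited to one abortive-infection family. Until you check, describe only the plating efficiency and leave out "weak."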